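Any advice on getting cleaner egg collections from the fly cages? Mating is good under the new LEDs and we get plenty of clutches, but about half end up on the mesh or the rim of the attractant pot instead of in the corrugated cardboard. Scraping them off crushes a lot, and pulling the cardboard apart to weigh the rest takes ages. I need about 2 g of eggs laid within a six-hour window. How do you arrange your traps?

I would cover the attractant pot with fine mesh and put the traps directly on top, so the strongest smell comes through the laying gaps. Females choose dry crevices near the odour, and your pot rim is probably competing with the cardboard.

- Replace the cardboard with stacks of three to five dry wooden slats, about 20 × 3 cm, separated by 1 to 2 mm with drawing pins and held with rubber bands. They open in seconds, and the eggs lift off with a blade.
- Tape over the pot lip and mesh edge, and keep the attractant several centimetres below the cover so eggs aren't dropped onto a damp surface.
- Stand the pot away from the walls, and remove dead flies and wash soiled cage mesh, since both attract laying.
- Reuse slats that have held eggs, as their smell encourages other females.

Two grams is roughly 80 to 130 clutches, so start with four to six stacks. Remove the attractant the evening before, then put it back with the traps for six hours spanning the middle of the light period, when laying is usually strongest. If you fall short, pool cages to keep the window tight.

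You can also weigh the traps before and after, with an unused one in the same room to correct for moisture uptake, and hatch the eggs in place. That works with cardboard too.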